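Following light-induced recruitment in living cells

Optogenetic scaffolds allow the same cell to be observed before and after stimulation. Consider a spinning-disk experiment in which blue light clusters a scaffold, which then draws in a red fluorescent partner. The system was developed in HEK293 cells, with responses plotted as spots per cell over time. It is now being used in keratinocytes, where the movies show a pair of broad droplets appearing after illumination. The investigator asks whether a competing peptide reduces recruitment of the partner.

Plot total droplet area and droplet-to-cytoplasm intensity for each cell whenever the protein gathers in only one or two large bodies. In every frame, sum the droplet areas, making sure segmentation retains the largest. Then divide mean droplet fluorescence by the mean over the remaining cytoplasm. A cell without droplets has zero area and an undefined ratio, so also plot the share of such cells.

The reason is that droplet number reaches its plateau early, while protein continues to arrive. Illumination produces an obvious step in the count, but a partly inhibited cell can reach the same plateau with smaller, paler droplets. Number remains informative in cells where added recruitment creates additional spots.

Select the measures from control movies, and record long enough to distinguish delay from a lasting reduction. Compare several peptide doses, with and without light, in independent sessions, watching for cell loss and changes in scaffold clustering. Direct evidence for this approach is sparse and concerns parkin, so test whether a weaker light pulse yields an intermediate response.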